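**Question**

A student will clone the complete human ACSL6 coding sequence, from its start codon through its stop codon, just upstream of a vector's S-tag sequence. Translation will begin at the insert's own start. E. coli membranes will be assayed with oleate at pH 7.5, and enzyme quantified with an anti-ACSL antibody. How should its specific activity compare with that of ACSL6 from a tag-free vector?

**Model answer**

The vector suggests a fusion, and residues appended near a protein's moving parts can restrict them. In ACSL6, a C-terminal tag can lower activity per enzyme roughly tenfold relative to an N-terminal tag, probably by hindering closure of the catalytic site. Laboratories disagree on this, so real C-terminal fusions should be checked against untagged enzyme.

That effect requires the extra residues to be made. Here the ribosome meets the native stop codon before reaching the tag, so both plasmids encode the same protein, with its C-terminus intact.

The specific activities should agree within experimental error. The student can proceed as planned, subtracting the empty-vector rate and dividing by the amount of ACSL6.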